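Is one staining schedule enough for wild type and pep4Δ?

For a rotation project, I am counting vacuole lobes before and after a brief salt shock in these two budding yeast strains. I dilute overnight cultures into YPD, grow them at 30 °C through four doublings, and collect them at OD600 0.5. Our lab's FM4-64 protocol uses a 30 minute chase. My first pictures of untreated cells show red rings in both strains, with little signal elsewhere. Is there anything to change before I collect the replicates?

You can keep the shared 30 minute chase. Timing becomes a problem in early stationary phase, when FM4-64 moves slowly from the cell surface through endosomes to the vacuole. Wild type then needs around 3 hours, and pep4Δ or atg15Δ cells often remain incompletely labelled even after that. Under those conditions, each strain needs its own pilot, because travelling dye can pass for vacuole fragments.

Your cells have doubled four times and are at OD600 0.5 in rich medium, so they are in log phase. Half an hour is the normal allowance there, and the clean rings in both strains agree with that. Proceed as follows.

1. Grow each replicate as you have been doing, and harvest both strains at a similar density so that their growth states match.
2. Apply your usual dye pulse in YPD, keeping its concentration and duration identical between strains.
3. Pellet the cells gently and wash away free dye, so that the plasma membrane does not keep picking up label.
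4. Resuspend in warm YPD and shake for 30 minutes at 30 °C.
5. Image an untreated portion. As in any staining session, confirm that the rings coincide with vacuoles in transmitted light.
6. Add salt to the remainder only after the chase, and image both strains after the same exposure. The dye will then already be in the membrane whose shape you are following.
7. Collect z-stacks with matching settings, hide the strain names, and count lobes per cell by one rule. Summarize each independent culture separately before comparing genotypes.

Extending the chase to several hours would bring no benefit here. The cells would keep dividing, diluting the label and moving towards a different growth state from the one you set out to examine.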